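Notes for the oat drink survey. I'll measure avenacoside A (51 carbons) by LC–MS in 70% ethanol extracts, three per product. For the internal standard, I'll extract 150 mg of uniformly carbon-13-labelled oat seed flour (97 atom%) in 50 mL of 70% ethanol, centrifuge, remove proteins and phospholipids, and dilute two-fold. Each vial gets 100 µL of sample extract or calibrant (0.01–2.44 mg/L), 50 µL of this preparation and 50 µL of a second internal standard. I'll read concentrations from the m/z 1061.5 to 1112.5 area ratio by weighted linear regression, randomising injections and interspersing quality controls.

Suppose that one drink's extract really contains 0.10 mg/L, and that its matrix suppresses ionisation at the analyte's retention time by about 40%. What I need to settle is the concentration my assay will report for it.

I'll follow the labelled compound from the flour. If oats hold roughly 0.3 mg/g, extraction and dilution give about 0.45 mg/L before cleanup losses. The ethanol should suppress enzymatic deglucosylation, and any loss during preparation affects every vial equally, provided I use one batch.

At 97 atom%, only 0.97 to the power 51, about 21%, is fully labelled and appears 51 mass units higher. The rest falls mostly one to three units below that. I'm left with roughly 0.1 mg/L in the monitored form, a workable amount, and that fixed fraction is absorbed into the calibration slope.

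Could the flour also contribute at m/z 1061.5? The chance of an entirely carbon-12 molecule in uniformly labelled material is 0.03 to the power 51, effectively zero. Contamination with ordinary oat is possible, but 1% would add only about 0.002 mg/L in sample terms. It would also enter calibrants equally and land in the fitted intercept. A blank containing only the internal standards would reveal it.

In the vial, samples and calibrants undergo the same twofold dilution, so I need no further correction. On the column, the carbon-13 compound coelutes with the analyte, so both meet the same suppression in the source. Each area falls to about 60%, leaving the ratio unchanged, and at ten times my lowest calibrant I should still have ample signal.

I expect the assay to report about 0.10 mg/L for that extract, within ordinary analytical scatter, because the labelled standard cancels the 40% suppression.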